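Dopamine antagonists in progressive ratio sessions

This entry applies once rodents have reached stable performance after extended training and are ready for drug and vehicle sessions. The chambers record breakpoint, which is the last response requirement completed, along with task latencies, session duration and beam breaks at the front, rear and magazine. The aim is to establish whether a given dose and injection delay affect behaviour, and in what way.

1. Write one prediction for task performance and another for spontaneous activity. At marginal exposure, expect that activity may fall while breakpoint holds, because practised, cued actions can be less sensitive to blockade.

2. Examine the beams even when latencies are normal. Reward collection is itself trained and can miss motor suppression.

3. Divide each zone's count by session minutes. Animals that quit sooner have less time to break beams.

4. Compare with vehicle sessions run for that drug, because baselines shift between experiments.

5. If only activity falls, record the drug as active and try a longer delay before a higher dose. The effect on responding may still be developing.

6. If breakpoint falls too, compare zones. A front-only decline suggests reduced engagement, while a decline in all zones suggests general motor suppression.

7. Repeat with another antagonist of the same receptor, since one compound's effects may be peculiar to it.

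Support for this ordering is narrow. Measure both outcomes afresh for brief training, harder responses or other drug classes.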